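When two processes can deliver one outcome, disabling either may leave that outcome standing. One bacterial CRISPR defence has a complex that binds target DNA and an enzyme that destroys it. Binding alone suppresses plaques of the phage M13, so a dead enzyme can look fully functional. Any assay that records only the end result can conceal such a second process. Bear that in mind when reviewing a request like this one.

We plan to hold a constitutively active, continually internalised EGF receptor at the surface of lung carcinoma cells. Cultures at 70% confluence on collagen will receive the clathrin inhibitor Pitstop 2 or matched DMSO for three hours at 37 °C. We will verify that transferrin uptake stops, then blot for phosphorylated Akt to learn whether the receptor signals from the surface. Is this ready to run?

The plan shuts one entrance, and uptake can continue if there is another. Like a plaque count, the Akt blot won't reveal what produced it. Here, though, measuring the second process is insufficient, because retention requires stopping it.

In mast cells, clathrin blockade alone can deplete constitutively active Kit within three hours, probably by diverting it into raft-dependent uptake and faster destruction. If your receptor follows suit, you could mistake receptor loss for an effect of location. This is only a suspicion, and even for Kit, laboratories report mixed results.

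Please run a three-hour pilot with vehicle, 50 µM Pitstop 2, the raft disruptor filipin at 1 µg/mL, and both drugs added together. Stain for the receptor and blot its mature form against a loading control. If Pitstop 2 depletes it, adopt the double block, provided that this gives surface staining and preserves the mature band.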